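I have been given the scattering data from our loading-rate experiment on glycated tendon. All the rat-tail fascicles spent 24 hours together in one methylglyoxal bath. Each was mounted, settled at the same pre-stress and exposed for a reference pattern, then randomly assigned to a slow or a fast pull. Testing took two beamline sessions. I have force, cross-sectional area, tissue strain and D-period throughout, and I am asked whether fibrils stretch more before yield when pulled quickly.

Methylglyoxal makes me think about the reference period, because it can shorten D₀ by a nanometre or two. That matters when one group has been treated more than another. The group that starts shorter then shows more strain even if both finish at the same period.

Could that happen between my groups? These fascicles shared one bath, and the speed was drawn at random after the reference pattern had been taken. Whatever shortening occurred is common to both groups, and the pull cannot have altered a period recorded before it. Ordinary fibril strain answers the question, so this is my plan.

1. I will take each fascicle's D₀ from its own reference pattern and calculate (D − D₀)/D₀ for every frame.

2. I will divide force by area to get tissue stress, then locate yield with a 0.2% offset on the tissue stress–strain curve, using the same rule at both speeds.

3. I will look at the peaks around that frame before reading off fibril strain. Glycated samples can separate into loaded and relaxing populations after yield, so any split peak gets two Gaussians.

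4. For fibril modulus, I will divide tissue stress by a fibril area fraction of about 0.74, assuming the matrix carries negligible load, and take the steepest slope of the smoothed curve against fibril strain.

5. I will compare yield strain and modulus with speed and session as factors, counting each fascicle once, and report the fast-minus-slow differences with confidence intervals.

The main figure will show percentage fibril strain at yield for the two speeds. If the fast group is convincingly higher, I can say that these glycated fibrils stretch more before yield under faster loading.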